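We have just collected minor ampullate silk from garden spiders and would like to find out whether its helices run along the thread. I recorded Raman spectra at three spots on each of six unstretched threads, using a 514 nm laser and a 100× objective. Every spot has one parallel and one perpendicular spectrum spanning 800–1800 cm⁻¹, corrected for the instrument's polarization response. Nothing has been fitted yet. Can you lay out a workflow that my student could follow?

Have your student measure four bands from the outset: 1658, 1266, 1241 and 1416 cm⁻¹. The familiar amide I helix band at 1658 is insufficient because α- and 3₁-helices can occur together and, when aligned, pull its polarization in opposite directions. An ordered thread can then appear to contain random helices.

Start by fitting each spot's two spectra as one problem over 1150–1750 cm⁻¹, keeping their intensity ratio intact. Use Gaussian–Lorentzian profiles whose centers, widths and shapes are tied between spectra. Amide I needs 1640 (coil), 1658 (helix), 1671 (β-sheet), and 1684 and 1698 (turns). Amide III needs around six components, among them 1241 and 1266. Fit 1416 together with its neighbors.

Next, use the heights to find P = (I∥ − I⊥)/(I∥ + I⊥). Restart the fit about 15 times, with centers and widths displaced by ±5 cm⁻¹ and heights by 10%. Judge uncertainty from those restarts and the variation among threads.

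Before interpreting anything, look for coil near zero and sheet bands of similar magnitude, negative in amide I. Make sure that broadening or narrowing adjacent peaks does not overturn the 1266 result.

Then read the pattern:

- When 1658 is near zero but 1266 and 1416 are clearly polarized, the helices are oriented, and both types are probably present.
- When amide I is positive and amide III negative, α-helices dominate, provided alignment is axial. Reversed signs indicate 3₁-helices.
- Only when all four bands are close to zero with narrow uncertainties is the result consistent with random orientation.
- Any other outcome leaves the question open. That includes a positive 1241 alone, which aligned sheets can produce.

Trust signs above magnitudes, since composition and degree of alignment cannot be extracted separately. The measurement presumes symmetry about the thread and can miss certain tilts. Cancellation has not been shown to be general, so follow up with polarized infrared near 1265 cm⁻¹ for orientation and solid-state ¹³C NMR for helix types.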